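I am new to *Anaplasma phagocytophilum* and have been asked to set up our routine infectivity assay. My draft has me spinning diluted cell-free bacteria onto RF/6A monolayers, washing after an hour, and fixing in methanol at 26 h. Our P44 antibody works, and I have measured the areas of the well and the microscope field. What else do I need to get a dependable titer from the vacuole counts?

Your draft needs one addition. Sixteen hours after inoculating, bring every well to 34 µg/ml chloramphenicol (105 µM), and do not wash it out before fixation. You can then fix at either 24 or 26 h.

Counting works only while every founding vacuole is still there. These vacuoles begin emptying by exocytosis at roughly 18 h, and the freed bacteria start small new ones nearby. As written, your assay might report only about a quarter of the titer, with too much uncertainty to adjust afterward. Exocytosis depends on the bacteria making protein, which chloramphenicol prevents.

Choose wells with under 50 vacuoles per 40× field and average the DAPI-positive, P44-positive vacuoles over four fields. Your titer per milliliter is that average × (well area ÷ field area) × fold dilution ÷ milliliters inoculated.

On your first run, look for full, perinuclear vacuoles and counts proportional to dose. The timing may not carry over to every strain. To check yours, move supernatant onto uninfected cells each hour, then set the drug addition two hours ahead of the first release.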